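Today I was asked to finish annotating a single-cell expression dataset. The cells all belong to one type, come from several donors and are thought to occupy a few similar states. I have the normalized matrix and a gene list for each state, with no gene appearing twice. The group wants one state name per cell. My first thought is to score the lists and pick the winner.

What could make a list win, apart from biology? Its controls could. With `score_genes`, a marker near the ceiling of the top expression bin is compared with much weaker genes and gets a bonus, while one near the floor gets a penalty. Each list inherits its own net bias, so having unique genes will not stop one label from taking over.

That makes Adjusted Neighborhood Scoring my starting point:

1. I put all donors together and line up the genes by mean log-normalized expression.
2. I strike out markers among the 50 most abundant genes, since they lack suitable neighbors.
3. With the current list's genes set aside, I average every stretch of 100 consecutive gene means.
4. I match each marker to the stretch closest to its mean.
5. Cell by cell, I subtract that stretch's mean expression from the marker, average over the list, and only then pick the winner.

Each score should center near zero. If one still leads across groups I can identify independently, I will suspect a remaining offset. I must also tell the group that changing the cell mix changes the scores.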